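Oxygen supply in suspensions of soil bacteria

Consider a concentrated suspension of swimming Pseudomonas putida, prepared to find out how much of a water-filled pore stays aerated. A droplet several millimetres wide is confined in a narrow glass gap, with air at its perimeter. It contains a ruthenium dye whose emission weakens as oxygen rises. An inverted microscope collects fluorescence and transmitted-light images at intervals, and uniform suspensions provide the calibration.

Before calibrating, establish where the cells remain suspended. Bacteria that lose motility without oxygen sink and scatter light on its way to and from the dye. An exhausted interior then looks aerated. Uniform standards cannot be trusted to correct this, because they have no deposit.

Trace any dense central region in each transmitted-light image, as it can grow or shrink, and verify under high magnification that swimming has ceased there. Exclude it from conversion and record it as anoxic by inference. If no such region forms, convert the entire droplet.

For the motile zone, divide background-corrected intensity by the air-saturated value to give F. With linear quenching, c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the same ratio without oxygen. The aerated portion of the pore is read from this profile.

This reasoning comes from E. coli and needs checking in other species. Some keep swimming anaerobically, and cells may settle for unrelated reasons. Confirm that the profile approaches zero at the deposit's border, or examine the interior by lifetime imaging.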